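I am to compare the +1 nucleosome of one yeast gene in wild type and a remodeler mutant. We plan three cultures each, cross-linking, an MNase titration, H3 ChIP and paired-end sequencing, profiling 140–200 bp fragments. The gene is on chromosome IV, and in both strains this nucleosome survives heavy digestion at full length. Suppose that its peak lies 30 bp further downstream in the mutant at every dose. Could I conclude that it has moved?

Unequal digestion is the obvious worry, but a shift that holds across the titration is hard to blame on one overdigested tube.

What makes me pause is admitting fragments by length. A rule fitted to typical specimens loses the unusual ones, provided that they lack the property it demands. Fragile nucleosomes do: even light digestion cuts them below 140 bp, and their promoters then look empty.

My nucleosome, however, stays full length under heavy digestion in both strains. Its fragments pass the window, and I am asking only where they lie.

So the ordinary analysis is right. I will pool each strain's 140–200 bp fragments across digests, plot their midpoints, and compare peak centers. If the replicates agree, I will report that this nucleosome sits about 30 bp further downstream in the mutant.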